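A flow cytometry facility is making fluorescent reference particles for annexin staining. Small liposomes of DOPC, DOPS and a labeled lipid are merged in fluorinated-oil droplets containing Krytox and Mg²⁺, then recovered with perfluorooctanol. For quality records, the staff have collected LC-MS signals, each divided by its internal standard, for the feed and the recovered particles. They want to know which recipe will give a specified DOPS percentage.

Each product signal reflects the amount supplied multiplied by the fraction surviving fusion and release. Survival can differ: DOPC is retained roughly a third as well as DOPG, so feed ratios can mislead. DOPS needs its own measurement.

Dividing each product signal by its feed signal cancels detector response. Normalizing to DOPS cancels dilution, leaving relative retention rᵢ. Feed fractions xᵢ therefore yield tᵢ = xᵢrᵢ/Σ(xⱼrⱼ). Inverting gives the recipe for any target: xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ).

This assumes constant retention, which is unproven, so bracket the recipe and reanalyze the resulting particles.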